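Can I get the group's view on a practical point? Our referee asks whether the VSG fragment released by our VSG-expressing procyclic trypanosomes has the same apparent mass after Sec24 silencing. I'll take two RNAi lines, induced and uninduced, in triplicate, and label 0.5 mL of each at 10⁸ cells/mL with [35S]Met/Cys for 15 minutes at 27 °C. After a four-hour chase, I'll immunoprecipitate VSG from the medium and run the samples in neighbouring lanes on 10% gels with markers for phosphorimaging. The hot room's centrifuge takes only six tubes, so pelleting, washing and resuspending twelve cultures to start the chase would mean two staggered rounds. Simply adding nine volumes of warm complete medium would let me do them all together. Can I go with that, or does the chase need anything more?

What we give up by skipping the wash is removal of the free label, so let's see whether that matters. Dilution alone wouldn't change its specific activity, but complete medium typically supplies unlabelled methionine and cysteine or cystine at around a hundred micromolar or more, against a micromolar or less of tracer. Further incorporation should therefore drop sharply. A little continued labelling could blur a precise half-life, but the referee wants the position of a band, and a fragment labelled slightly later should run in the same place.

Is nine volumes the right amount? With much less, we would leave the cells crowded for four hours, risking exhausted medium, lysis and proteases that could trim the fragment. With much more, we would be recovering a small amount of protein from an unwieldy volume. Your dilution gives us 5 mL at 10⁷ cells/mL, a comfortable density for procyclics and a manageable immunoprecipitation. We would probably resuspend washed cells at much the same density, with the same amount of serum.

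We also carry over anything released during the pulse. Fifteen minutes allows little time for new VSG to reach the surface and be shed, compared with the four hours that follow, so that contribution should be small. Free label is removed when we wash the beads, and any remainder runs well ahead of the fragment. We still need two centrifuge rounds to collect the medium, but a few minutes at the end should not alter apparent mass. Silencing might reduce the amount released, though washing would do nothing to strengthen that band.

I'm confident the chase needs nothing more. Add 4.5 mL of complete medium at 27 °C to each culture and run all twelve together.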